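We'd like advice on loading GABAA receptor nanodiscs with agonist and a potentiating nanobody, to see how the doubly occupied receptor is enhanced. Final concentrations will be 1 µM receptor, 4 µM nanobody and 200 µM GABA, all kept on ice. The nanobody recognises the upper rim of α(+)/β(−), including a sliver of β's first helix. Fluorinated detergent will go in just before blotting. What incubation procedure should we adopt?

Ligand depletion, the usual fear with concentrated protein, is negligible with a hundred GABA molecules per site. More consequential is that your enhancer works by favouring a state in which the sites are enclosed. Proteins can adopt such states without their ligand, and when held there they may be very slow to accept it. Because subunits can move as a whole, the holding can be done from far away.

Follow that sliver of helix across its β subunit and you reach loop C of one GABA pocket. The contact appears to swing this loop shut. If that precedes loading, you could build your account of enhancement on a receptor missing half its agonist.

Expect, provisionally, that adding the potentiator first leaves this one pocket closed and unoccupied even at 200 µM, while its uncontacted counterpart fills. The idea rests on sparse structural evidence, without measured entry rates. Give the receptor a timed incubation in GABA alone, follow with a timed incubation in nanobody plus GABA, and then add detergent and blot. Reconstruct without symmetry, and don't accept a match to a GABA-bound backbone as proof of loading. Display the map so that GABA is strong at the uncontacted site, and look for comparable density at the contacted one.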